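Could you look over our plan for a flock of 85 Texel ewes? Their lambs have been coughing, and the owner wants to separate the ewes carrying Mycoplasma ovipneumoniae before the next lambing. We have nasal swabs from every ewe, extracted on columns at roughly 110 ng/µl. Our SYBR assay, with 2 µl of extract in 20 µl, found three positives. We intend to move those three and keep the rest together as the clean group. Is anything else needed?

Please hold off on moving them, because those negatives do not establish a clean group. Sheep nasal extracts can inhibit qPCR badly even after column purification.

First, retest all 85 extracts neat and at 1:10. You may find several times more positives in the diluted wells. Accept either well if its melt peak is correct. Diluted Cq minus neat Cq should be about 3.3, and clearly less indicates inhibition. Ewes positive only after dilution matter most, so compare their number with those positive only neat.

Second, resample the negatives from the nasopharynx, since diluted nasal extracts can still miss most carriers. Guide a long swab ventromedially, using the distance from nostril to inner eye corner as your depth. This gives more target, less background DNA and less inhibition, but still run both concentrations.

Finally, check some positives and negatives by nested rpoB PCR with sequencing.

The supporting evidence is limited, and your kit may behave differently. Keep neat DNA if the shift is about 3.3 and dilution reveals nobody new.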